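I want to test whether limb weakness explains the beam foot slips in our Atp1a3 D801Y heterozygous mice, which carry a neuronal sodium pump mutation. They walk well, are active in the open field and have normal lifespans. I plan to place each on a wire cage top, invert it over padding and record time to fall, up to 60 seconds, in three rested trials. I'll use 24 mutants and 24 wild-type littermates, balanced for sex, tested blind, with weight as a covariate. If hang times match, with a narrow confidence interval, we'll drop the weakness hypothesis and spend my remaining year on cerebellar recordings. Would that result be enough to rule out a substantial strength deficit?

Matching hang times would rule out weakness only if the comparison is fair and a substantially weaker mouse would fall sooner within your test. Littermates, blinding, sex balance, rest and the weight covariate take care of fairness. Poor coordination or dystonia could shorten hanging, but that would mainly complicate a difference, and you are asking about a match.

The less secure assumption is that weakness would show within 60 seconds. Hanging requires only enough force to support body weight, and healthy mice have considerable reserve, commonly holding on for minutes. If a normal mouse can grip with several times its weight, one that has lost a third of its strength could still last a minute, especially with its paws hooked over the bars. Your mutants walk well and are active, so any weakness is likely to lie in just this range.

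Both groups could therefore score at or near 60 seconds. The confidence interval would be narrow because you stopped the clock at the same value, and having 24 per group cannot recover the missing information. Nor would passing show that any weakness is irrelevant to the beam, where a single hindlimb may have to correct a misstep without help from the other three. A longer cutoff would ease the ceiling, but would still mix strength with endurance, technique and motivation.

So that result would not be enough. Use a grip meter to measure peak force in the same cohort instead, keeping your blinding and weight adjustment. Measure hindlimbs as well as forelimbs, and decide beforehand what deficit would count as substantial. If the confidence intervals exclude that deficit, move on to the cerebellar recordings.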